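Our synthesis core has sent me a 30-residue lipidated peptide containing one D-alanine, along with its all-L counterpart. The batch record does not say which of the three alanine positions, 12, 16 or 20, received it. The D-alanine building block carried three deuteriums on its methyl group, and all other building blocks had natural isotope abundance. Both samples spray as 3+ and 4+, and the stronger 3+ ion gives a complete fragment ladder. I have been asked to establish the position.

My first thought is whether I can trust 3+. When a D-residue weighs the same as its L form, I have to locate it from changes in fragment intensity. In that case the lower charge can fragment well and still hide the site, and I would want to try the charge states on a known epimer.

Here, though, the D-alanine is deuterated. Every fragment containing it is about 3.019 Da heavier, whatever its intensity. All I need is cleavage between the candidate positions, and 3+ already provides that.

I will therefore isolate 3+ at the usual sequencing energy, centre the window on the labelled precursor, and match b and y ions within 10 ppm. The shift will be about 3.019 in m/z for singly charged fragments and 1.509 for doubly charged ones. If the label is at 16, for example, b15 and y14 will be unshifted, while b16 and y15 will be shifted. Agreement between the two series settles the position. There is no reason to screen charges or gather replicate intensity profiles.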